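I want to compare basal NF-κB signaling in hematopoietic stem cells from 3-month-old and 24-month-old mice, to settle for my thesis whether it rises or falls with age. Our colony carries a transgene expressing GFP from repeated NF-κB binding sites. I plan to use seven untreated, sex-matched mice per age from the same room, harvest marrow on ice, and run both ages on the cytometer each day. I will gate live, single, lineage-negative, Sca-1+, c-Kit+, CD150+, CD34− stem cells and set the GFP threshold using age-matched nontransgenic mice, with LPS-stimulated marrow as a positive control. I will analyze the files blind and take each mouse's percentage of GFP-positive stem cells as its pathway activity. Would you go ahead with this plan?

Old cells tend to be more autofluorescent, which could pass for GFP, but thresholds from age-matched nontransgenic mice deal with that. Activation during harvest is also unlikely to matter, since GFP needs hours to be made and mature, and our marrow stays on ice. Running both ages together and analyzing blind should keep the measurement itself fair.

The harder question is whether a GFP-negative cell means the same thing at both ages. To turn green, a cell needs active NF-κB, an accessible transgene and enough protein synthesis. Artificial repeated sequences are prone to silencing, and stem cell methylation and chromatin change considerably over two years. Old marrow can also be dominated by a few clones, each inheriting its own transgene state. Suppose signaling rose from 20 to 30 percent of cells while the share with a working reporter fell from 90 to 40 percent. We would see positives fall from 18 to 12 percent and conclude the opposite of the truth. More mice would only make that error more convincing.

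Would the LPS control catch this? Stimulated marrow shows that some cells can report, but stem cells are a tiny minority, so their silence could go unnoticed. Even within the stem cell gate, a weak response could mean either silencing or altered LPS sensitivity. We therefore need evidence that does not pass through the transgene.

I would not let the GFP percentage settle the thesis question alone. I cannot say that silencing occurs in this colony, but I am confident the present design could not distinguish it from reduced signaling. We should keep the cohort and add one measurement, staining promptly fixed, sorted stem cells from each mouse for the NF-κB subunit p65 and quantifying its nuclear fraction regardless of GFP status. Because p65 moves within minutes, the cells must stay cold until fixation. Agreement would give us a defensible direction, and if the two disagree, nuclear p65 should carry the claim about basal signaling.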